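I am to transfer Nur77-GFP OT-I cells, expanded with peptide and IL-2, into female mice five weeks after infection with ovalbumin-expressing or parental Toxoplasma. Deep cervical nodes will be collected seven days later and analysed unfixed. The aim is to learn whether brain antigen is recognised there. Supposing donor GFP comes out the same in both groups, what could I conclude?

I would be arguing from an indicator's failure to change, without having shown that it can change under these conditions. Whenever that step is missing, a flat result has two readings: nothing happened, or the measurement missed it.

My indicator is GFP, and the event is antigen recognition. With expanded cells a week into a chronically infected host, GFP can match between groups even while antigen drives division. Nobody knows why. It could be left over from culture, induced by infection without antigen, or already fading after stimulation. The evidence comes from one model, but it is mine, so I could wrongly declare these nodes devoid of recognition.

Equal GFP would therefore settle nothing, and proliferation must decide. I will load CellTrace Violet after expansion, just before injection, gate donors by congenic marker, and define full dilution using unlabelled host CD8 cells. Roughly half of donors may be fully diluted with antigen, against a tenth without. Inguinal nodes can be just as positive, so they cannot supply my baseline. I will claim antigen-dependent stimulation only if dilution reproducibly exceeds that in the same nodes of parental-infected mice.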